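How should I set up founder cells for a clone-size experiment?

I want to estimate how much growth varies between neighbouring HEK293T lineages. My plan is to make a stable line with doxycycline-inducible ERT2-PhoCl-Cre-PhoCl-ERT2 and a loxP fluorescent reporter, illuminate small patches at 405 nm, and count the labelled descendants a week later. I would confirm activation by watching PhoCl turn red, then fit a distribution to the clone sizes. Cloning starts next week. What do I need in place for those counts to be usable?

Best answer: You need founders that really recombine, so change the construct first. In stable, inducible HEK293T cells, Cre caged at both ends can turn red without detectably switching the reporter. You could confirm photoconversion in every patch and have no clones to count. Even 4-hydroxytamoxifen does not rescue it, and nobody has established why it fails.

1. Build Cre-PhoCl-ERT2-ERT2, using full-length Cre with nothing on its N-terminus. Connect the ERT2 domains with a flexible seven-residue glycine-serine linker. A single cleavage now releases both anchors, and this layout does give light-induced recombination in HEK293T cells.

2. Sort for low expressers, and only then introduce the reporter. The new layout leaks somewhat in the dark. With high expression, light gives at best about double the dark level, so half or more of the labelled cells in a lit patch could be unrelated to your pulse.

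3. Titrate doxycycline, beginning with 2 and 10 nM. Reducing expression costs you light-induced founders as well as unwanted ones.

4. Induce for about 24 hours and refresh the medium. Deliver three 30-second pulses at 405 nm and 0.5 mW/mm², four hours apart. That schedule is serviceable, though it hasn't been shown to be the best.

5. Look for red straight after illumination, since it fades in minutes. If expressed PhoCl doesn't convert, fix the light.

6. Five to six days after induction, score untreated, light-only, doxycycline-only and doxycycline-plus-light wells. Include constitutive Cre, and repair the reporter or delivery if that control fails.

Dark recombination matters for your fit because it can found clones at unknown times, and a late founder looks like a slow grower. Carry doxycycline-only wells through the real experiment, and use the lowest dose that supplies enough founders clearly above that background.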